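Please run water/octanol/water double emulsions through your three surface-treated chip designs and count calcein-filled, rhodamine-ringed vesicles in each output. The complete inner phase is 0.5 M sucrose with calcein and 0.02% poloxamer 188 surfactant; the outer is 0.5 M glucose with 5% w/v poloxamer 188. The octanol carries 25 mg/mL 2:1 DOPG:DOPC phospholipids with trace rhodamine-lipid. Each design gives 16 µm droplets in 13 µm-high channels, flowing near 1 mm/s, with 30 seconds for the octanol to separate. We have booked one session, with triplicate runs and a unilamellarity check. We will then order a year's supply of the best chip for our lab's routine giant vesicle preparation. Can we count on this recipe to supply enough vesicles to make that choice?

For this session to identify the best chip, double emulsions must form, survive, and shed their octanol to leave bilayers before they are counted.

Formation is reasonably supported, since all three designs are surface-treated and give 16 µm droplets. Osmotic damage is also unlikely. The sugars are approximately balanced, and 5% poloxamer adds only about 6 mM against 500 mM, so even allowing for nonideal behaviour the volume change should be small. Lipid supply is ample, because at 25 mg/mL an octanol shell roughly 0.2 µm thick holds enough for a bilayer. The charged DOPG should also discourage aggregation.

Separation is less secure. Thirty seconds at 1 mm/s provides about 30 mm of travel, and slight confinement in a 13 µm channel supplies shear that could help detach an octanol pocket. However, the octanol must first withdraw into that pocket, and the exposed membrane must survive its departure. Both depend on the composition of the two interfaces, and allowing 30 seconds does not establish that either happens.

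Here the outer interface has 5% poloxamer while the inner has 250 times less. The inner interface therefore relies heavily on lipid adsorbing quickly from octanol, in which it is quite soluble, and a thinning shell could rupture. There is also no glycerol, which is commonly included in this method to aid stable production and separation. Sucrose adds some viscosity but cannot be assumed to replace it. The recipe may work, yet nothing stated shows that it yields intact, separated vesicles, and any failure would probably affect all three designs and every replicate.

The count could conceal the problem, because a droplet with a thin octanol shell is also calcein-filled and rhodamine-ringed. The unilamellarity check should catch that, but only once the single session has been spent, leaving no sound basis for a year's order.

I would therefore not count on this recipe yet. Run it briefly on one chip beforehand, watching for octanol pockets to detach and for calcein-retaining vesicles to reach the outlet. If few do, adjust the formulation, starting with inner poloxamer and glycerol in both aqueous phases, and hold the three-design comparison only once that trial produces plentiful vesicles.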